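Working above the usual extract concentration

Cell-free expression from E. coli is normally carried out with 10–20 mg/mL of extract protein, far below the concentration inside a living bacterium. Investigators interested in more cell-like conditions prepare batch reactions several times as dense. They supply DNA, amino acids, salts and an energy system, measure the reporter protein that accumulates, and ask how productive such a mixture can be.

The natural first attempt keeps the standard premix and varies magnesium, yet near 80 mg/mL this can forfeit roughly four-fifths of the yield. The nucleoside triphosphate optimum increases with extract concentration. Although surplus NTPs inhibit ordinary reactions, two to three times the usual supply can largely restore dense ones. Titrate at the intended extract concentration, using one-, two- and threefold multiples of 1 mM each ATP and GTP plus 0.67 mM each CTP and UTP, then readjust magnesium. Few extracts and reporters have been examined, so verify the shift against a dilute control.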